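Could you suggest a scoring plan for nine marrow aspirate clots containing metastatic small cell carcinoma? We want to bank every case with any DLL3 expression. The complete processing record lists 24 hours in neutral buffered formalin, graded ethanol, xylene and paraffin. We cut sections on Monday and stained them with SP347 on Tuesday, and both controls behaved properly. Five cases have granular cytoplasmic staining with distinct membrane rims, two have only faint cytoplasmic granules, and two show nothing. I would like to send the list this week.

You can score these in the ordinary way. With marrow specimens, I first look for prolonged formic/hydrochloric acid decalcification, because a day or two of it can weaken true SP347 staining and produce false membrane staining. That warning rests on limited cell line evidence, but it is enough to hold membranous-only cases as indeterminate after such treatment. Your record shows that the clots went through formalin and routine processing with no acid step, so the concern does not arise.

1. Confirm on the matching haematoxylin and eosin sections that each clot contains enough viable tumour to assess. Score tumour cells only, leaving out marrow cells and necrotic areas.

2. Record cytoplasmic and membranous staining separately. Granular cytoplasmic signal is typical of DLL3, and accompanying membrane rims are an accepted finding in routinely processed tumour.

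3. Have two readers independently estimate the percentages of unstained, weak, moderate and strong tumour cells. The four figures should total 100 for each case.

4. Calculate each H-score as 1 × percent weak + 2 × percent moderate + 3 × percent strong, giving a value from 0 to 300. Review any substantial disagreement together at the microscope.

5. Apply your rule that any expression qualifies. If the readers confirm your observations, the five mixed cases and the two faint cytoplasmic cases are all positive. Weak staining is no reason to exclude a case under that rule.

6. Report the two unstained cases as negative in the sampled material, provided that they contain adequate tumour. Your fixation was standard, your sections were fresh and your controls worked.

7. List the clone, fixation, pattern and H-score beside each case, and bank the seven confirmed positives.

You need no replacement tissue or additional processing validation, so the list can go out once both readers have finished.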